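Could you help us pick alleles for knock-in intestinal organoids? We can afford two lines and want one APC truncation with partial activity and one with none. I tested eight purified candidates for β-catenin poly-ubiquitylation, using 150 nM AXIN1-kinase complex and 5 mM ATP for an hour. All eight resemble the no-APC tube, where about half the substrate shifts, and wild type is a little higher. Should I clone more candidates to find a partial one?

First rerun your eight with about 5 µM CHIR-99021 in every tube, including both references, stopping at 30 minutes. Your uninhibited AXIN1 complex converts so much substrate that a partial allele could already be hiding there. This dose merely slows GSK3, affecting the no-APC reaction most, and should give wild type roughly a sixfold lead. The optimum is uncertain, so confirm it by titrating your references. Then choose one truncation reproducibly about halfway between the references and one at baseline, remembering that organoids may reveal further defects.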